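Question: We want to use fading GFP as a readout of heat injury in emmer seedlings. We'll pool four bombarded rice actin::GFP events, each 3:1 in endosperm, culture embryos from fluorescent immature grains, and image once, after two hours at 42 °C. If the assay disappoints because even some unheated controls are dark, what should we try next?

Best answer: Your starting state is inferred from a tissue other than the one you assay. An inherited reporter can be on in one and off in the other, so apparent loss of signal may mean that there never was any. Seedlings admitted on their endosperm could be dark from the outset and get counted as heat casualties.

Bombarded emmer does this, for no proven reason, even with constitutive promoters such as yours. Roughly a tenth of positive endosperms give dark seedlings, rising to all in certain events, and 3:1 families aren't exempt from mismatch.

Separate your four events. For each, germinate unheated embryos from bright and dark grains and pair every seedling's score with its endosperm's. Keep the events that agree well. Then image every seedling before heating, and assign only fluorescent ones to treatment and control groups.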